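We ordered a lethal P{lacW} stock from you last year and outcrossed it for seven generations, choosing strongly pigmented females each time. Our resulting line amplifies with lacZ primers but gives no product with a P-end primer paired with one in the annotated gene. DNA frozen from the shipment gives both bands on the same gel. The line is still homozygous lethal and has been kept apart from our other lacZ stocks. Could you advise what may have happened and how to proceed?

Most likely the original stock carried a second P{lacW}, and the annotated insertion was lost during outcrossing. Mini-white expression depends on insertion site, so once the two recombine apart in females, choosing dark eyes can discard a paler intended allele. The remaining lethality could come from the second element or a linked mutation. Less likely are a rearrangement that removed a primer site, or transposition, if your outcross strain carries active P elements.

To distinguish these, cross your balanced line to a deficiency or independent lethal allele of the gene. Viable mutant-over-tester progeny mean you have lost the intended allele, whereas failure to complement suggests a damaged locus. The original stock is a poor tester because it may share both lethals. Meanwhile, run inverse PCR or splinkerette PCR on your line and the frozen DNA. Finding the same new site in both would confirm a pre-existing second insertion.

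I would restart from a fresh shipment, and please send us your results so we can check our copy. Set up 10 to 20 single-female crosses to your white-eyed strain. Compare eyes among flies of the same age and sex, and start a separate line from every shade, including the palest. Test each mother by junction PCR once she has larvae, and choose by that result. Positive flies may still carry both elements, so repeat each generation, keeping families with one eye shade per sex and about half carriers. Before using the final line, confirm that it gives the junction product, lacks the second insertion and fails to complement the deficiency. If the elements will not separate, use an independent allele.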